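A quick reader, seeing that both inhibition and deletion of the herpes simplex polymerase prevent host transfer RNA from rising, would decide that the rise needs viral replication. It doesn't: a mutant that transcribes abundantly without replicating still induces it. The polymerase treatments possibly agree because each also cuts viral RNA sharply.

Several tests with a single limitation in common may amount to little more than one test.

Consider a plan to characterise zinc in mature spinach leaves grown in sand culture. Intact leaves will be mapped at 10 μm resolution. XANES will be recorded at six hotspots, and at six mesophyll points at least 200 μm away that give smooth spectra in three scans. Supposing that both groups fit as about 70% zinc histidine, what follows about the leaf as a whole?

The groups differ in position, but both must be bright enough to measure quickly. Like the drug and the deletion, they vary in an obvious respect while sharing a less obvious one. Neither need include dilute tissue, so declaring the leaf histidine-dominated could generalise from a small, enriched minority of its zinc. If the sampled intensity range contains a fifth of the metal, the leaf's histidine fraction could lie anywhere between 14% and 94%.

Whole-leaf speciation is therefore undetermined. Smooth mesophyll spectra may come from moderately enriched sites, and can resemble hotspots even when bulk spinach is mainly malate-like. This probably reflects unsampled dilute zinc, although the evidence is slight and grinding may account for some of it.

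The counterpart of the decisive mutant is bulk XANES, which has no local brightness requirement. Record it with a broad beam on matched intact leaves, compare it with the hotspots under the same standards and calibration, and rest any whole-leaf claim on the bulk result.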